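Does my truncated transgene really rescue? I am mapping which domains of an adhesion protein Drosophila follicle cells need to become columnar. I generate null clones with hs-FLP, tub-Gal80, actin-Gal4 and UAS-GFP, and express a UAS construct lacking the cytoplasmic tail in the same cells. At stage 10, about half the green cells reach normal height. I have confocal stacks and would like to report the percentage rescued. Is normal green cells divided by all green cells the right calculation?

Best answer: Only if all those green cells are null. From stage 6, follicle cells that retain Gal80 can express GFP, probably because actin-Gal4 outgrows its repression. Those cells have a working copy of your gene, so they would look rescued even with a useless construct. The evidence for this leak is limited and unquantified, so check your stocks as follows.

1. Establish genotype without Gal4. This matters most. Ordinarily you could stage the chambers and score before stage 6, but columnar shape develops too late. Put ubiquitin-driven nuclear RFP on the Gal80 arm and identify clones by its loss. Consider your existing genotypes uncertain.

2. Tease ovarioles apart with needles. Pipette only after fixation, with 1000 µl tips. Damaged cells can lose nuclear markers and antibody staining while looking healthy, which would also imitate rescue.

3. Check for remaining false clones. Look for a brighter twin spot, disregarding the naturally bright polar and stalk cells. Distrust residual marker or dim neighbouring nurse cells, and reject patches with condensed DNA and diffuse nuclear signal. These signs may miss some damage, so inspect identically handled ovaries that cannot make clones.

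4. Raise, stain and image matched flies lacking FLP alongside yours. Simply omitting heat shock is less decisive because spontaneous clones occur.

5. Count the green fraction at stage 10 in those controls (L) and your experiment (G). The mutant fraction is about m = (G − L)/(1 − L), and the non-mutant share of green cells is f = 1 − m/G. This rough estimate assumes that all mutants are green and both groups leak equally. If f approaches one half, leakage could explain your entire rescue.

Finally, compare RFP-negative clones with and without the construct at stage 10. Report rescue only if the construct improves cell height in that comparison.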